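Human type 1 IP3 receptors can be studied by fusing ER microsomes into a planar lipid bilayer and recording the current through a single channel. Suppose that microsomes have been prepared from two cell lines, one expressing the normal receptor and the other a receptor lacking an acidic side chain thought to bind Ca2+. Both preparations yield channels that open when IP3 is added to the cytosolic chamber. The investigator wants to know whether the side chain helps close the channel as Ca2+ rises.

Compare the receptors with 100 µM Na-ATP, 1 µM IP3 and no Mg2+ in that chamber. Free ATP tunes Ca2+ sensitivity with an EC50 near 150 µM. A saturating 5 mM can make a defective mutant close normally, and changing IP3 does not expose the defect. Raise buffered, measured free Ca2+ through 10, 30, 100 and 300 µM, looking for mutant activity that persists as wild-type activity falls. Then repeat at 5 mM ATP. Evidence for this masking is limited to one site, and running both conditions shows whether yours behaves similarly.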